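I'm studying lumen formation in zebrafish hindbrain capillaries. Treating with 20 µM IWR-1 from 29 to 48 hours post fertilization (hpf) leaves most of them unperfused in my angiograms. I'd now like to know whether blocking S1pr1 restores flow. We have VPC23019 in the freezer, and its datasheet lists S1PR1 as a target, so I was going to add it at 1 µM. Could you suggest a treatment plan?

The usual approach takes both drug and dose from the datasheet, but mammalian binding values can mispredict what happens in a bathed fish embryo. VPC23019 works at 50 µM, where it appears to block S1pr1, S1pr2, S1pr3a and S1pr5a. That matters because your capillaries also express s1pr5a, and dilution cannot be assumed to restore selectivity. Your better candidate is TY52156 at 100 µM, which seems to act selectively on S1pr1 despite its S1PR3 label. Avoid relying on JTE013 to exclude S1pr2, since 50 µM does not reverse that receptor's overexpression phenotype.

Support for these profiles is limited and indirect, so begin by testing them.

1. At the one-cell stage, inject one mRNA per batch: 150–300 pg of s1pr1, 20 pg of s1pr2, or 300 pg of s1pr3a or s1pr5a.
2. Split each batch between antagonist and vehicle from 5.5 to 24 hpf.
3. Keep the drug and dose that reduce the proportion of defective embryos only for s1pr1.
4. Combine that treatment with IWR-1 and score perfusion. Expect normal vessels with the antagonist alone.
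5. Confirm with transient s1pr1 knockout, expecting partial rescue.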